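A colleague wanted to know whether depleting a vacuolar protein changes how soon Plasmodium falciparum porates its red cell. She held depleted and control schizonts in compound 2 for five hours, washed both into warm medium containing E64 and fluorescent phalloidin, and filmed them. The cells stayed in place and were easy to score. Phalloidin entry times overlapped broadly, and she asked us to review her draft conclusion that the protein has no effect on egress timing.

These movies cannot support that conclusion. Besides blocking host cell rupture, E64 can delay vacuole rupture and poration, roughly doubling their time from washout and widening the scatter. Giving it to both cultures does not cancel this, because the protein may act through a protease that E64 inhibits.

She should repeat the matched hold in 1 µM compound 2, then wash into 37°C medium with phalloidin and no E64. Filming should start at a fixed time within about 4.5 minutes of washout, with a 30-minute pilot setting the final window. Poration precedes rupture by seconds, so she needs fast frames, or must report rupture time as its upper bound. Cells already ruptured count as rupturing at or before the first frame, and the fraction that never ruptures should be reported.

E64 belongs in a separate arm, asking whether poration happens at all. Reports of the delay vary between labs, and evidence for masking is thin, so she should compare the depleted-minus-control difference with and without E64 across independent experiments.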